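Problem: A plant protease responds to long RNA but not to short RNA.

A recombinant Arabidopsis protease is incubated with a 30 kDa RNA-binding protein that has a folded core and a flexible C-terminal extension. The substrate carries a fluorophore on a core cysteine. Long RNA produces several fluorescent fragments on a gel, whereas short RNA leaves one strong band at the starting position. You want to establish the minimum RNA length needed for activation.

The fluorophore sits in the core, so it stays with the large piece if the extension is shortened. Products of 28 and 30 kDa can run together, and the missing piece is dark. Cofactors can change how deeply a protease cuts, so the long-RNA lane proves only that you can detect deep cuts. Whether short RNA causes trimming is still unknown.

To find out, remove the core cysteine and label a single cysteine at the extreme C-terminus. Make a separate N-terminally labeled version if you are unsure which end is attacked. Clear away all unreacted dye and repeat the time course, including reactions without RNA and without protease. Use a Tris-Tricine gel, stop before the front leaves it, and image the entire unstained lane.

Look near the bottom. A peptide that builds up beyond both controls while the parent band fades means that short RNA activates. Confirm that a catalytically inactive protease fails to release it. Then test each RNA length this way, at a fixed salt concentration, before naming a minimum.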